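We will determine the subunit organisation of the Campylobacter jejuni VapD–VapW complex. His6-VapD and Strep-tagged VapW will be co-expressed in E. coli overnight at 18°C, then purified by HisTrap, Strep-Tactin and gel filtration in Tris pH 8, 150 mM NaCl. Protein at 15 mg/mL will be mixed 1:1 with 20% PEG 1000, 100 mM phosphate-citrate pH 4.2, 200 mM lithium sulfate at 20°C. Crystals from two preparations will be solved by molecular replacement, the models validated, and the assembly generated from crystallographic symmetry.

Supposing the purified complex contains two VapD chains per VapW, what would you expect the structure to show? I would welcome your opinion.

The crystal differs from the purified sample in pH, salt and protein concentration. At around pH 4.2, protonation of histidines and some carboxylates could weaken an interface, while packing adds new contacts. Changing the subunit ratio, however, would require disrupting a complex that survived two affinity steps and gel filtration, then crystallising the rearranged form. That is possible but unlikely, and lattice contacts are usually distinguishable from the larger, conserved interfaces of a stable complex. Two preparations crystallised alike would share any such bias, so solution mass by SEC-MALS is the independent comparison.

A single VapW could also be averaged over two orientations if the VapD dimer lay on a crystallographic twofold axis. A bound protein normally breaks that symmetry enough to dictate packing, and averaging would reveal itself as overlapping, half-occupied density.

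The structure should therefore show a 2:1 complex, most likely a VapD homodimer bound asymmetrically by one VapW, consistent with the dimeric, Cas2-like fold of VapD proteins. The asymmetric unit may contain more than one such heterotrimer, but the assembly defined by the substantial interfaces should retain two VapD chains per VapW.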